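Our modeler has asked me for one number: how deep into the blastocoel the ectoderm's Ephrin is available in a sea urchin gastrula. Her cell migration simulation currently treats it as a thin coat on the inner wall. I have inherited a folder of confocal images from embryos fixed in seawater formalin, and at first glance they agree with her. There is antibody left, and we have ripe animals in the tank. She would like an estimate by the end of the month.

I can't take that number from the folder. A thin coat is just what I'd see if fixation had stripped away the basal cytonemes, where the bulk of Ephrin staining normally lies. Seawater formalin does that while leaving believable ectoderm, and so do plain buffered formaldehyde and methanol. Her boundary could be up to 15 µm too shallow.

What I need is a new batch given 20 minutes in PEM fixative to hold the cytoskeleton together. I'll pipette off the calcium-rich seawater and add at least twenty volumes of newly made 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, at pH 6.8 and room temperature. That recipe is only a conventional first guess, so phalloidin on a few extras has to show long projections before I commit antibody.

After gentle washing and staining, I'll image side views extending beyond 15 µm into the cavity and measure how deep the threads positive for both actin and Ephrin go. She'll get a range of depths, labeled as physical reach, with signaling untested.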